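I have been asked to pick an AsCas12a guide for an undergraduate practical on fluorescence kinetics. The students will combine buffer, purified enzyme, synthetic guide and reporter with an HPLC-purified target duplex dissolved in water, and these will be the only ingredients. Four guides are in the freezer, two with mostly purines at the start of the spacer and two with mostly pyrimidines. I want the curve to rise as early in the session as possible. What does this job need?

The main thing is to time all four guides in the mixture the students will use and keep the quickest.

When would a comparison in clean buffer mislead me? It would do so if the eventual samples carried background DNA. Random DNA slows some AsCas12a guides severalfold more than others, and those with purine-rich seeds, the first eight spacer bases, generally suffer least. That can overturn a buffer ranking. But the class will use a purified duplex in water, and the only other nucleic acids will be the guide and reporter. Whether background acts by holding up the search for the target or by disturbing guide loading, there is none here to do either. My buffer comparison is the real assay, and all four guides enter on equal terms.

First, I will set up 15 µl reactions in 1× NEBuffer 3.1 with 60 nM enzyme, 150 nM guide, 6.7 nM target duplex and 200 nM single-stranded DNA fluorophore-quencher reporter. Guide and target will go in last, as they will in class.

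Second, I will give each guide three replicate wells and the usual controls without target.

Third, I will read fluorescence every minute at 37°C, leaving the plate for 16 hours so that I have the full curves by morning.

Fourth, I will subtract each guide's control signal from its traces and note when each corrected trace first exceeds half its maximum. That gives three half-times per guide, which I will average.

Finally, I will sort the four averages. If a pyrimidine-rich guide comes first, it is the right choice for this practical just as a purine-rich one would be. I will aliquot the guide with the shortest half-time in buffer and put its name in the handout.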